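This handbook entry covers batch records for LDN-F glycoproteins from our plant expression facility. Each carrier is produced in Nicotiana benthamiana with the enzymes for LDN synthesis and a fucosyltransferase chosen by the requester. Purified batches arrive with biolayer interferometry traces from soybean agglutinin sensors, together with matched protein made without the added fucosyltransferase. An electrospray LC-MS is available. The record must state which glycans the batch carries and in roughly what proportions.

1. Treat a flat trace only as evidence that little accessible unfucosylated LDN remains. The sensor cannot distinguish GalNAc masked by fucose from GalNAc that is absent, so converting lost response into yield can greatly overstate LDN-F.

2. Check the enzyme, because it determines the mixture. Hybrid pufferfish FucT9a gives limited LDN-F, substantial fucosylated terminal GlcNAc and some truncated glycans. Schistosome FucTD and FucTE give mostly LDN-F without detectable fucosylated terminal GlcNAc. All three suppress lectin binding.

3. Run an anti-LDN-F blot beside the matched control. Weak staining with a flat trace points to side products. Do not calculate proportions from bands, since minor motifs can stain clearly.

4. Release glycans with PNGase A, which tolerates plant core fucose, and label them with anthranilic acid. Record negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Unfucosylated antennae are removed, but both fucosylated products survive. Distinguish them by the 203 Da of the missing GalNAc.

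5. Convert ions to singly charged equivalents and assign them with the core included. The m/z is approximately 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, fucosylated GlcNAc falls at 1657 and single LDN-F at 1860. A peak at 1714 could be LDN, two terminal GlcNAcs or LDN-F without core fucose, and only the last should resist digestion.

6. Divide each product's intensity by total glycan intensity after digestion. Confirm that the control digested completely, since leftover antennae could be miscounted, and that batches rank as they do on the blot.

7. List fucosylated GlcNAc separately, warning that it could bind fucose-recognizing receptors. Without spectra, give a qualitative description and no ratio.

8. Repeat the measurement whenever the enzyme, carrier or host changes. The expectations above are semiquantitative and rest on one carrier in one host.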